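Dear Tomas,

When switching off inhibitory neurons with light leaves a mouse's sound tuning unchanged, it is tempting to say that they contribute nothing. But strong illumination during calibration can leave the cortex firing in abnormal bursts, probably because it has lost its brakes. Later trials may then be spoiled whether the light is on or off.

A perfectly matched control, in other words, is little help when it shares a serious injury. I thought of this on reading your outline.

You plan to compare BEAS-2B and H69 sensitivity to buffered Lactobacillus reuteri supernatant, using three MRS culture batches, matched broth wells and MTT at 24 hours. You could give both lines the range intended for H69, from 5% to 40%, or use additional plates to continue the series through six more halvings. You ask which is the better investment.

The shorter range assumes that two kinds of cell can bear the same treatment. If one is already overwhelmed at the bottom dose, there is little function left in which to detect a difference. MRS is your bright light, and the broth wells are your light-off trials. The raw curves would make BEAS-2B look exceptionally sensitive to the bacteria, while the corrected ones would be ratios of small, noisy numbers.

Use the extra plates. Broth alone can halve the BEAS-2B signal near 3%, below your lowest dose, whereas H69 reaches that point near 33%. Six more halvings take you to about 0.08%. Dilute pH-matched broth and supernatant identically, and plot both against untreated cells. Mark the highest broth concentration at which both lines remain about 90% viable, quite possibly below 1%, and compare their supernatant-to-broth ratios only from there downward.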